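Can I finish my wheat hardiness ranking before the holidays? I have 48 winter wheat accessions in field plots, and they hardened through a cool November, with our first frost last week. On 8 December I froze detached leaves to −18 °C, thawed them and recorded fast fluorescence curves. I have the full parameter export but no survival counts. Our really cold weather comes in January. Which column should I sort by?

Don't select from that run, because leaves with so little frost exposure predict survival poorly. Repeat it with undamaged leaves in February, ahead of spring growth.

Then sort by reaction-center density (RC/CSo and RC/CSm), trapping (TRo/CS) and electron transport (ETo/CS), with the highest first. You can vet the run without survival counts by correlating each column with dissipation (DIo/CS = Fo − TRo/CS) across accession means. Unless every correlation is negative, suspect insufficient acclimation and sample later. That rule has limited support, so check your finalists by freezing whole plants and scoring regrowth.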